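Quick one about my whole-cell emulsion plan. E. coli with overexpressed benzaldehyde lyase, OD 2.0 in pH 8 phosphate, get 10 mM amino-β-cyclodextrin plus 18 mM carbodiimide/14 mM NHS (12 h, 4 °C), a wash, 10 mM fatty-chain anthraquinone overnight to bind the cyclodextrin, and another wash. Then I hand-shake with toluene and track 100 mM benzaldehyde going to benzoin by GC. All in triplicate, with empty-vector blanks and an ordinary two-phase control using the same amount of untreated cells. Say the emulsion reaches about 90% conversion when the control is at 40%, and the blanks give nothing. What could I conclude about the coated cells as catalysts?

The comparison depends on how fast substrate arrives and how fast the enzyme consumes it. At OD 2, a millilitre holds roughly a billion cells and perhaps 0.05 to 0.1 mg of lyase, enough for something like a few micromoles per minute. Benzaldehyde mostly stays in toluene, leaving a few millimolar in water, so a square centimetre of gently mixed interface supplies only roughly 0.1 to 0.3 micromoles per minute. The control could easily be limited by transfer, which droplets bearing cells would relieve.

The coat might itself slow entry. However, a small molecule crosses a few nanometres in well under a millisecond, even with diffusion slowed a thousandfold, whereas crossing an unstirred water layer takes seconds. A patchy cyclodextrin layer would have to be almost impermeable to matter, which 90% conversion contradicts.

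Carbodiimide could also damage some enzyme. The lyase is sheltered inside the cells, though, and any loss would work against the emulsion, so it cannot explain the advantage and is evidently too small to erase it.

The supported conclusion is that the coated cells remain effective catalysts and, in their emulsion, outperform the same amount of untreated cells in the ordinary two-phase system, with the blanks tying benzoin formation to the lyase. Conversion is about 2.25 times higher at that time point, most plausibly through better interfacial contact. That figure describes the whole system, so it is neither an initial-rate ratio nor a measure of intrinsic activity retained per cell.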